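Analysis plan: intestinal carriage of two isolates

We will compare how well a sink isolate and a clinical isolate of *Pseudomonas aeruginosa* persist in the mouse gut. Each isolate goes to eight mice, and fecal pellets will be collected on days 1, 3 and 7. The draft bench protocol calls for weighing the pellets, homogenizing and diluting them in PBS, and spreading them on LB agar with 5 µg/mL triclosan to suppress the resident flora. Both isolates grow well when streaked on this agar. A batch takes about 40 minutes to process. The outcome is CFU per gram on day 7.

We will change the plating medium to Vogel–Bonner minimal (VBM) agar without triclosan. About half an hour in PBS can leave *P. aeruginosa* alive but much less able to form colonies on LB-triclosan agar, although neither exposure lowers counts alone. Good growth from a streak therefore proves little. One isolate may be unaffected while the other is undercounted tenfold or more in feces, which would look like poorer colonization. The loss also appears to depend on plating density, so we will not apply a correction factor. VBM selects by metabolism and recovers PBS-exposed cells.

1. Before dosing, we will split three independent cultures of each isolate between PBS and LB broth, hold them for 40 minutes at our working temperature, and plate on plain LB, VBM and LB-triclosan. Recovery is the selective count divided by the matching plain LB count. We require a value near one for both isolates with our chosen liquid and agar.
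2. We will plate pellets from uninoculated mice to confirm that VBM suppresses their flora.
3. Each weighed study pellet will be homogenized in 1 mL of PBS and serially diluted, 20 µL into 180 µL. We will spread several dilutions on VBM.
4. We will confirm that counts fall about tenfold per step, and replate any series that does not.
5. We will calculate CFU/g as colonies × dilution factor × homogenate mL ÷ (plated mL × pellet grams).
6. We will compare day 7 log CFU/g between isolates, treating each mouse as one observation.

If VBM admits too much background, we will keep the triclosan plates and use LB broth for all homogenizing and diluting, working quickly with cool samples. That option preserves recovery in pure cultures, but we would first need to validate it in spiked feces. The evidence for the PBS effect is limited and its mechanism is unknown, so we will not substitute saline untested.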